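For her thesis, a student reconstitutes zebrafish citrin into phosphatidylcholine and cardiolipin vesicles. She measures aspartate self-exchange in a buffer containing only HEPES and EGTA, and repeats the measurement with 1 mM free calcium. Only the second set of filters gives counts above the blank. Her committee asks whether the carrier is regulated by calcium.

Answering yes could mistake a membrane effect for regulation.

**Why might uptake vanish without calcium?** At low salt, EGTA removes cardiolipin's divalent counter-charges, apparently destabilising the vesicles. Calcium can then restore uptake whether or not the carrier senses it.

**What should she change?** She should reconstitute with magnesium and keep about 1.5 mM free Mg²⁺ in both conditions, allowing for binding to EGTA.

**Which control tests the sensor's role?** She should assay the transport domain alone. Regulation requires that calcium stimulates the full protein, with magnesium present, but not this construct.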